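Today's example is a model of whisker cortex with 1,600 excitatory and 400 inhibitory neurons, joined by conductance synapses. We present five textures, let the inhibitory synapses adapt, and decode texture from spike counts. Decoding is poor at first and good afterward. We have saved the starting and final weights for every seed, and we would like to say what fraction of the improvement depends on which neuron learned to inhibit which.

Data like these arise from two changes happening together. Plasticity raises overall inhibition, which can keep firing asynchronous and irregular, and it fits each cell's inhibition to that cell's drive.

You might try separating them by shuffling. But then a strongly driven cell can inherit weak inhibition, and decoding may fall below where it started. You would be counting damage as evidence for learning. The control you need is a random network that has never been trained but has the final balance.

First, compute that balance:

g = (G_I × τ_I × |V_rest − V_I|) / (G_E × τ_E × |V_rest − V_E|).

Each G is a mean peak conductance, weights included, each τ is a decay time, and the voltage terms are distances from rest to reversal.

Second, and this matters most, draw new weights from the initial distribution. Drawing from the learned one would essentially repeat the shuffle. Multiply the inhibitory weights by g_trained/g_initial, keep the same inputs, and switch plasticity off. Had excitation changed much, you would consider matching each connection type's mean.

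Third, compare rates, interval variability, pairwise correlations, and variance in the leading principal components with the trained network's during stimulation. Roughly, look for rates under 20 Hz, coefficients of variation of 0.8 to 1.5, and correlations under 0.05. If the regimes differ, sweep g and choose by these statistics.

Fourth, shuffle the trained weights within connection types and inspect the same statistics.

Finally, freeze all four networks, retrain each readout, and use held-out accuracies to calculate F = (trained − matched) / (trained − initial), with intervals across seeds.

An F near zero means the right regime suffices, however badly the shuffle does. A clearly positive F, with comparable dynamics, supports learned structure. Balance can recover almost everything, but the evidence for that is narrow and comes from near-ceiling decoding, so repeat with textures that are harder to distinguish.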